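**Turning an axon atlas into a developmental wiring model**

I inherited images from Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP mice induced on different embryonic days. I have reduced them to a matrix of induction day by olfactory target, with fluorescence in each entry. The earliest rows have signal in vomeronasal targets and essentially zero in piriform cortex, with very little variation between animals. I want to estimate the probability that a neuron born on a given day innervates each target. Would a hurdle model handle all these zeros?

**Best answer**

A hurdle model would fit them, but it cannot tell absent axons from invisible ones. A signal requires both that the driver captured the neuron and that the reporter displays that cell type. Yours is bright in accessory bulb neurons and external tufted cells but barely shows main bulb mitral axons. The model would confidently learn that early-born neurons avoid piriform cortex. Low variance offers no protection, because every animal shares the blind spot.

The matrix needs some bench work first, especially steps 2 and 3.

1. Map recombination across induction days with a broad, directly Cre-dependent nuclear reporter such as Tau-mGFP-nLacZ. This establishes which cell types belong in each row.
2. Inspect E12.5 images for each tracing reporter. Mitral tagging peaks then, so a reporter that shows almost no mitral axons there cannot supply meaningful mitral zeros on any day.
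3. Repeat the inductions with a reporter at another locus, such as ROSA26-TRE-mGFP, using identical drivers, dose and timing. Expect the early rows to gain main bulb targets.
4. For each subtype and reporter, calculate density as labeled cells divided by layer length, and composition as subtype count divided by all labeled cells. The small accessory bulb can be densely labeled while contributing a modest share. Membrane GFP also undercounts accessory and external tufted cells, probably because bright fibers obscure faint cell bodies.
5. Keep patterns on which the reporters agree. Where they differ, accept axons traceable to labeled source neurons, after excluding processes from cells labeled within the target. Code the corresponding zeros as missing.

Do not rescale the old matrix with a correction factor. The evidence for these biases is limited and, for axons, qualitative. If new crosses are impossible, leave mitral targets out of the fit and state that it describes projections detected with this reporter, while other populations may also have been tagged.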